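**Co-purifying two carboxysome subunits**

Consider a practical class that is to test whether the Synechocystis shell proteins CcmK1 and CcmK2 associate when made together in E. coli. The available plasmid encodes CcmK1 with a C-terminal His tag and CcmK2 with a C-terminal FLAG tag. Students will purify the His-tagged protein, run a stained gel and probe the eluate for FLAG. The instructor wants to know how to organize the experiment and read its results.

Use the plasmid as supplied. Tag placement is a concern for Synechocystis CcmK3 and CcmK4, which give weaker co-purification signals when both are tagged at the same end. That pair calls for N-terminal His on CcmK4 and C-terminal FLAG on CcmK3. The class, however, is using CcmK1 and CcmK2, which give control-level signals with both tags at the C-terminus. Recloning would cost time without solving any problem.

Grow the cultures at 37°C and induce with 0.2 mM IPTG for three to four hours. Include a positive control that co-expresses His-tagged and FLAG-tagged CcmK1. For a negative control, express the two test proteins in separate cultures and combine the cells before lysis.

Purify all samples in the same way, and run lysate, soluble fraction and eluate on the stained gel and the blot. Confirm that the bait was recovered, then compare the FLAG bands, expecting the test band to be about as strong as the positive control. When that band is present after co-expression and absent from the combined cells, conclude that CcmK1 and CcmK2 co-assemble.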